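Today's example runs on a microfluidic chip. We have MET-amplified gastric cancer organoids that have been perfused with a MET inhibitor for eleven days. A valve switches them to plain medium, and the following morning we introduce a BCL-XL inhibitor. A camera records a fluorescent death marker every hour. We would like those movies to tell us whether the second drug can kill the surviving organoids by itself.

Now, the valve controls what flows past the cells. It tells you nothing about whether MET has restarted inside them, and neither does a clean sample of outflow. If MET is still off, you are effectively filming a combination treatment.

So run spare chips through the identical flush. Harvest at the switch, on days one, three, seven and fifteen, and whenever filming starts and ends. Measure phospho-MET divided by total MET. Put that ratio on a scale where organoids still receiving inhibitor are zero and untreated organoids are one.

Could you save those chips by using a live ERK reporter? No, because other receptors can turn ERK back on while MET stays silent.

As soon as your scale reads near one, give the BCL-XL drug with and without the MET inhibitor, and check that the organoids are still tolerant. Death without the MET inhibitor supports independent action. If tolerance and killing have both faded, your question is still open.

I am extending a precaution from limited evidence with an ALK drug. Your inhibitor may clear quickly, and the spare chips will tell you.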